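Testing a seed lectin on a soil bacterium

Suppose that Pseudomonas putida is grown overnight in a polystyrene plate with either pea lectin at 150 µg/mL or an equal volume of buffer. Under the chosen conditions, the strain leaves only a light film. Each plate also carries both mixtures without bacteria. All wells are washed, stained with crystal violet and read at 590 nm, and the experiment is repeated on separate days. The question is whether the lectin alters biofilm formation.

The customary calculation subtracts from each culture its matching sterile well, which assumes that the lectin adds equal background with and without bacteria. Yet protein alone can stain more heavily than a culture containing it. Subtraction then produces apparent inhibition, or even negative biofilm. Bacteria may degrade a protein coating or compete for the plastic, but these explanations are untested and the problem's frequency is unknown.

Begin by plotting the raw means for cultures with protein (Cp), cultures with buffer (Cb), sterile protein wells (Sp) and sterile buffer wells (Sb). Confirm that Cb clearly exceeds Sb, so that there is biofilm to inhibit. Blank both cultures with Sb, and test D = Cp − Cb across days. Report I = Sp − Sb separately as interference.

If Sp clearly exceeds Cp, it cannot be the culture's background, although a lower Sp does not prove additivity. Provided that between none and all of the interference persists in cultures, the effect lies between D − I and D, apart from sampling error. Describe a D near zero as no detectable change in staining, and settle doubtful cases by microscopy.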